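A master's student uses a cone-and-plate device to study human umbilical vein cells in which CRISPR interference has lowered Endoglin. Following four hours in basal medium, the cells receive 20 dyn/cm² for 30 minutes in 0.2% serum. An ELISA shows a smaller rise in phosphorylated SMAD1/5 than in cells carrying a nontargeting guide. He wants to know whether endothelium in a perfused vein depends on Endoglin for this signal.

A quick "yes" would overstate the dependence and overlook a later change in its direction.

**1. Why might his result fail to describe a vein?**

Endoglin helps capture BMP9, which his medium barely supplies. Serum fraction times circulating concentration gives 0.002 × 0.5–15 ng/mL, or 1–30 pg/mL. ALK1 responds half-maximally around 50 pg/mL, a level blood comfortably exceeds.

**2. What should his principal experiment be?**

He should skip starvation and maintain complete medium with 20% serum. Both guides need static, 1 and 30 dyn/cm² samples at 30 minutes and 24 hours, with a gradual ramp before prolonged high shear. Adding BMP9 to low serum tests the scarcity explanation, while ALK1-Fc (50 ng/mL, preincubated for 30 minutes) tests ligand dependence in long runs.

**3. What should he anticipate and conclude?**

Knockdown should match control early and exceed it late at either shear. Only a deficit that persists in rich medium would support a physiological requirement. This prediction has a small evidence base and needs checking in actual vessels.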